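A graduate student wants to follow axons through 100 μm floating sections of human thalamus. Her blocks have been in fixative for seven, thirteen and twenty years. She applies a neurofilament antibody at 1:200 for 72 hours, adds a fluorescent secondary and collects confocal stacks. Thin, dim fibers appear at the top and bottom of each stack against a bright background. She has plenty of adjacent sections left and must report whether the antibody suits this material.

**Question 1. Do her images justify rejecting the antibody?**

They do not. In brain fixed for years, a usable antibody may label little beyond the cut faces in 72 hours. Slow diffusion through cross-linked tissue and exhaustion of the antibody are both plausible explanations. One or two additional incubations in fresh primary often solve the problem at the same dilution, without retrieval or clearing. Stopping now could cost her a good reagent, and tracing these stacks would miss deep axons.

**Question 2. How should she stain the next sections?**

She should first reduce the autofluorescent background by leaving them in phosphate-buffered saline under a culture hood's ultraviolet lamp for 18–24 hours. Next come 30 minutes in 0.3% Triton X-100 and two hours of blocking with 2% horse serum added.

What matters most is giving three 72-hour rounds of primary, each prepared afresh at 1:200 in blocking solution and shaken at 4 °C. After washing, she applies secondary for two hours at room temperature, then repeats with a new batch. Had she cut at 50 μm, she would start with two primary rounds and one secondary.

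**Question 3. How can she reach a defensible verdict?**

She should spend about eleven days comparing one, two and three rounds on adjacent sections, with no-primary controls and the twenty-year block included. Using identical confocal settings, she graphs signal minus background at each depth. Bright faces around a dim core suggest inadequate penetration, whereas progressive dimming with distance from the objective suggests light loss. She keeps the smallest number of rounds that shows well-formed axons evenly throughout. If three are insufficient, she tries a different neurofilament antibody.

Her own check matters because the evidence is chiefly visual, comes from one bank and mostly concerns thinner sections. She cannot assume success beyond 100 μm, or claim that changing the solution works better than raising the concentration or incubating for nine uninterrupted days.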